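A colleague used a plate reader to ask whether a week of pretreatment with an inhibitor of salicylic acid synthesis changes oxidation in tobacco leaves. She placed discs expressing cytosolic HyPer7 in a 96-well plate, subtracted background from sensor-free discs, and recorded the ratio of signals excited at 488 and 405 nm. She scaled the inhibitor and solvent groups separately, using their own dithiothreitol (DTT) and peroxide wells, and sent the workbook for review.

The workbook assumes that DTT reduces the sensor in both groups, and the plate has no mock wells to show it. Tissue short of salicylic acid can respond to DTT by oxidising HyPer7. That response belongs to the tissue, so changing the instrument or replacing a genotype with a drug offers no protection. An elevated zero in the inhibitor group would masquerade as an antioxidant effect. Direct evidence is confined to transiently expressing Nicotiana benthamiana leaves at one dose, so she needs to test her own discs.

I recommend repeating the plate with these changes.

1. Above all, pair discs infiltrated with 10 mM DTT with mock-infiltrated discs in both pretreatment groups. Stagger the work so that each is read after three minutes. A DTT value that is not lower than mock is unusable, even on a flat trace.
2. Include discs co-expressing cytosolic ascorbate peroxidase (APX), and matching discs without it, to confirm that the enzyme lowers the ratio under each pretreatment. Rmin is the lowest reproducible value from either APX or DTT.
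3. Keep DTT out of the APX wells, where it may increase the ratio.
4. Define Rmax with 10 mM peroxide in discs without added APX, and verify saturation over 0.1–10 mM in each group. Read at about three minutes, as a slow plate scan could miss the peak.
5. Should the inhibitor group lack a valid minimum, apply the solvent-treated wild-type endpoints to both groups and label the scale accordingly. This requires similar maxima and the same sensor, leaf stage and reader settings. Different maxima call for ratios relative to the wild-type solvent mock.
6. Report 100 × (R − Rmin)/(Rmax − Rmin) as a relative index, without converting it to peroxide concentration.

I would accept an inhibitor effect once the resting means are bracketed by the endpoints and the raw well ratios show it too.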